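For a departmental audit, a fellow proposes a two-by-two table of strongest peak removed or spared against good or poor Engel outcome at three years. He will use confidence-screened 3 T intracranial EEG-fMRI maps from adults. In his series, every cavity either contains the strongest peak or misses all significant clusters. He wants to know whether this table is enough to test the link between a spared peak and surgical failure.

A spared peak warns of failure when no significant cluster is resected, whereas taking a weaker cluster often ends well. A two-way table therefore misleads when it mixes those cases. This series has no partial maps, so his two rows already represent full concordance and full discordance, and pooling changes nothing.

Results are not uniform across labs, so he should check how his spared-peak patients fare, counting each once, before offering prognoses. He should keep the table and run Fisher's exact test on Engel I–II versus III–IV.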